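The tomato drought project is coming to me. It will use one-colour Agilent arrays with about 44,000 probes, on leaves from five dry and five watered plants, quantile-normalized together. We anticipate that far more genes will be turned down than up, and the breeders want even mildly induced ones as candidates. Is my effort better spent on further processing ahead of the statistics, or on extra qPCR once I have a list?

We'd be hunting for small movements against a much larger tide going the other way. If software makes every sample's overall distribution identical, a mass decline probably lifts whatever stood still, and lifts it more in some parts of the range than others.

That would make constant leaf transcripts look mildly drought-induced, exactly the class the breeders want. qPCR could reject a few dozen, but couldn't repair a list of a thousand. I know that RMA-summarized Affymetrix data can keep an intensity-dependent skew large enough to explain most modest hits. Whether these Agilent data will is an open question, and a cheap one to settle, so the early effort wins.

I'll plot dry-minus-watered log2 means against their average, with a lowess line, and make the same M-versus-A plot for each array against a trimmed-mean reference. If the bulk hugs zero, correction offers little.

If it bows, I'll remove the control spots and find 5,000 probes whose ranks hold steady across all ten arrays, eliminating the most variable in four equal rounds with fresh ranks each round. Only these will determine each array's lowess curve, span 0.25, since an all-gene fit might absorb real repression. I'll subtract the curves from all probes, see whether the plots have levelled, and only then test for candidates.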